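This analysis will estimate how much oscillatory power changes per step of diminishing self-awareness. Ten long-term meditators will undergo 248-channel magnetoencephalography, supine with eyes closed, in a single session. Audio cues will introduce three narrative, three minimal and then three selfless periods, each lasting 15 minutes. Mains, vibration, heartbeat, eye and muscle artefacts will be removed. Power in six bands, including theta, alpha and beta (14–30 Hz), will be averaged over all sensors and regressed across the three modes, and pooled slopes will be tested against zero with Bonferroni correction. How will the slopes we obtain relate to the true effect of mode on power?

Let's draw the timeline first. Nine 15-minute periods make 135 minutes, with the three modes centred at about 22, 67 and 112 minutes. Each step in mode is therefore also a step of 45 minutes spent lying still with eyes closed.

Comparing power between blocks is a method built around short or interleaved conditions, where alertness and head position are about the same throughout. Do we have steady alertness here? Over two hours, we probably don't. Drowsiness typically weakens alpha, raises theta and delta, and alters beta. Experienced meditators may resist sleep, but even mild drowsiness can shift band power by roughly tens of percent, as much as or more than we would expect between meditative modes. It is real brain activity, so artefact removal leaves it in.

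We also rely on a constant distance between brain and sensors. As the head settles by a few millimetres, power can change by roughly several percent or more. Averaging over sensors cancels some of that, so we'd rank it second.

Now we write down what the regression returns: the true effect per step plus 45 minutes' worth of drift. Everyone has the same order, so pooling preserves the shared drift, and Bonferroni correction does nothing about bias. Trends across the three periods within each mode could reveal drift, but subtracting it requires assumptions about its shape, and deepening meditation could also produce such trends.

We should expect biased slopes, most likely too positive for theta and too negative for alpha, with beta less predictable but plausibly too negative as well. They could be significant with no true effect, or conceal or reverse one. To estimate the effect of mode, we should use short, repeated, counterbalanced periods with breaks, while tracking vigilance and head position.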